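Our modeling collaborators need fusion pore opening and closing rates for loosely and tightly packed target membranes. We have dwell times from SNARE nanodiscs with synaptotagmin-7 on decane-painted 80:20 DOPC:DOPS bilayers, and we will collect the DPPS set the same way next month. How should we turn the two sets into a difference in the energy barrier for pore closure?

That difference is meaningful only if DPPS reaches the membrane. It dissolves badly in decane, so painting could give you precise rates for the wrong composition. DOPS cannot stand in for it, because its chains pack differently.

Collect both sets afresh from aqueous lipid. Disperse each mixture at 30 mM in water, and spot 5 µL, premixed with 1 µL of t-SNARE liposomes, onto the aperture. After an hour lying horizontally under vacuum, the cup can be mounted and filled with trans buffer. Press its top to dislodge the lipid plug, add cis buffer, and restore the seal with a brush dipped in pure decane. Exchange the cis solution, and check capacitance and baseline before adding nanodiscs.

Before fitting, verify with synaptotagmin-1 that 0.5 mM free calcium prolongs openings with DOPS but not DPPS. Tell your collaborators that composition is inferred and that residual solvent is present.

For a single open state, the closing rate k is the reciprocal of mean open time. Assuming equal prefactors, the DPPS barrier minus the DOPS barrier is RT ln(k_DOPS/k_DPPS).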